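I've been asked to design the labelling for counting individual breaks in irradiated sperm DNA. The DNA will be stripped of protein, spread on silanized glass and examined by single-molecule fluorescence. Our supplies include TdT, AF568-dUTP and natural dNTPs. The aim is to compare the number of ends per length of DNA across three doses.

Most people would worry about an enzyme getting into tightly packed sperm chromatin, but this DNA will have no protein left on it.

What concerns me is offering one reactive site two possible partners, only one of which I can see. A supposed helper can consume the opportunities meant for the real reagent. Chemists meet this in making guanidines, where a secondary amine added as a base seizes the intermediate intended for another amine.

My helpers would be the natural dNTPs, supplied in excess as spacers in ordinary one-hour TUNEL. In fixed cells that recipe loses signals, probably because they are added much faster than the bulky dye and some tails stay entirely dark. I suspect the same on glass, which would make me understate the damage.

I'll start with dye-dUTP in excess, 50 µM against 10 µM total dNTPs, and allow about 12 hours at 37 °C in a dark, humid box. On slides from one dose, I'll raise only the dNTPs, which should reduce counts if I'm right. Then I'll vary the time and keep conditions where counts plateau with little signal on no-TdT slides.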